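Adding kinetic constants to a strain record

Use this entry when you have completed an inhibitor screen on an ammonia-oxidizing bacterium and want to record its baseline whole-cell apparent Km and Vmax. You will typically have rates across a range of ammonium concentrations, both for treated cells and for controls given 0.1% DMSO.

1. Record values measured without solvent. Despite normal growth, 0.1% DMSO can shrink both constants by about 10% to a third, with Nitrosospira multiformis apparently affected more than Nitrosomonas europaea.

2. Split four independent washed cultures and run saturating curves with and without DMSO. Experience elsewhere is mixed, so your strain needs its own check.

3. Calculate paired ratios for Km and Vmax separately, because Vmax/Km may barely change.

4. Admit screen controls only when both ratios' 95% intervals meet your tolerance, because clean fits cannot exclude bias.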